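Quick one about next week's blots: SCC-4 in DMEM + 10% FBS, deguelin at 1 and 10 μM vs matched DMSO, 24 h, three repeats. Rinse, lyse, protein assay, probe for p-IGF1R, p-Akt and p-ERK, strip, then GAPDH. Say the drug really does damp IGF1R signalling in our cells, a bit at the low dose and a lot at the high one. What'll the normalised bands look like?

Phospho-IGF1R blots are classically done on starved cells given a pulse of IGF, which guarantees a strong starting signal. Yours rely on steady-state activity, so the control band needs to be bright enough to show a fall. SCC-4 is an adherent carcinoma line and 10% FBS supplies IGFs, so I'd expect a modest but usable band, provided you lyse cold with phosphatase inhibitors.

GAPDH normalisation also assumes that its share of total protein stays steady. Deguelin inhibits mitochondrial respiration and could nudge glycolytic enzymes upward, but GAPDH is already abundant and turns over slowly. It would need roughly to double in 24 h to mimic a halving of signal, which is unlikely and should show against your equal protein loading.

So, with DMSO set to 1, expect p-IGF1R/GAPDH to be slightly lower at 1 μM and much lower at 10 μM, with GAPDH about even. p-Akt should follow, and p-ERK will probably fall too, though perhaps less because EGFR and other receptors also feed it. The low-dose dip may be hard to resolve. These ratios show the amount of each phosphoprotein, so you'd need total-protein antibodies only to distinguish reduced phosphorylation from loss of the protein itself.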